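Shine a laser through purified gene delivery vector in ordinary buffer, and you may find particles 400 to 500 nanometres across, several times the width of one lentiviral particle. They have stuck together, probably through their surface sugars, and the instrument sizes each huddle as an individual.

Now take a colony of root-nodule bacteria. It's round, well isolated and has been restreaked repeatedly, yet it can hold two different organisms, probably because a clump founded it. In both cases we see one thing and assume that there's one thing inside.

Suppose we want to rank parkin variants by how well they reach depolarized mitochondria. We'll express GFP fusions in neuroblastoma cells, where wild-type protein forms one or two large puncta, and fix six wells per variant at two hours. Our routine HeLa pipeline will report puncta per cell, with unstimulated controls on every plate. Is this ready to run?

Our huddle is the punctum, and its members are mitochondria carrying parkin. A variant that recruits only half as well can still make a punctum, and will get full marks. We'd catch the dead variants and risk calling the weakened ones normal. The controls wouldn't warn us, since a count can tell nothing from something while missing a partial loss.

You can disperse vector with serum and bacteria with detergent and vortexing, but this gathering belongs to the cell's response. So change the score before you run. In each cell, measure total punctum area, and mean punctum fluorescence over that of the remaining cytoplasm, which also helps correct for unequal expression. Report how many cells have no puncta, and check that wild type gives intermediate values with a submaximal stimulus.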